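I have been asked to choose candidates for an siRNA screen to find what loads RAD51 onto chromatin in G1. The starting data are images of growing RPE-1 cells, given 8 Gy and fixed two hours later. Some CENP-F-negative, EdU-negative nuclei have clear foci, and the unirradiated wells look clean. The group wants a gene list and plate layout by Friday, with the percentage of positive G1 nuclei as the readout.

The natural first move is to list recombination genes and screen with the existing gate. But that gate tells me the phase at fixation. A cell irradiated in G2 or mitosis can divide into two damaged daughters, both lacking CENP-F and EdU. Any knockdown that slows division could then look like a hit.

Before ordering anything, I need sham and irradiated wells, each with vehicle or nocodazole, present from one hour before irradiation until fixation. I will start at 50 ng/mL and find the lowest concentration at which shams accumulate mitoses without anaphases or telophases. Keeping EdU present throughout, I will exclude labeled, mitotic and 4N cells, score about 200 G1 nuclei per condition in three experiments, and subtract each matching sham.

If the induced signal survives the block, recruitment within G1 is supported and the screen has a target. If it vanishes while S/G2 cells still form foci, we would probably be screening for passage through mitosis. A partial loss suggests both sources, so the screening plates would need the block too.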